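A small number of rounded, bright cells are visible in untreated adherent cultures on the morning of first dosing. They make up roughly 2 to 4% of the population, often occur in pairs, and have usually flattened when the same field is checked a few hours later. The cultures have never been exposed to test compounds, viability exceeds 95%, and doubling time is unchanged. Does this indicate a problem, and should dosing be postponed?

No, this is normal, and dosing can go ahead. These are almost certainly mitotic cells, which round up, appear bright under phase contrast, divide into pairs and flatten again. A proportion of 2 to 4% is typical of a healthy, growing culture.

1. Photograph a few fields before dosing, as a baseline for any later drug-induced rounding.
2. Add compounds gently down the well wall and avoid unnecessary washes, because mitotic cells detach easily.
3. Handle vehicle wells identically, so any cell loss is comparable.

Postponing would only be warranted if rounded cells accumulated without flattening, or were accompanied by increasing debris, floaters or cloudy medium.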